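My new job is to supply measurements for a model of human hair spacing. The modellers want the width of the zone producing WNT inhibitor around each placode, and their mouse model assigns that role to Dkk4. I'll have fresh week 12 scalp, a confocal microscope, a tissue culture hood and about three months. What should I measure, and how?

The request takes for granted that a gene's place in one animal's pattern carries over to another's. Yet similar organs, even under the same signal, can differ in which responding genes they switch on. I need to establish that this one is there before measuring its extent.

As far as the slim evidence goes, DKK4 is below in situ detection in uncultured human fetal skin. Other WNT targets are on in those placodes, so the cause remains a puzzle. I'd be handing over a width of zero, which could be misread as no inhibition. Culturing first would give me some signal, but I'd be measuring something the dish had induced. Nor would an RT-PCR band establish a visible zone.

I'll therefore search human expression data for inhibitors actually present in placode cells, and stain candidates in directly fixed scalp, with EDAR to locate each placode. DKK4 goes in as an expected negative.

To make that negative credible, I need four preparations with species-matched probes. Embryonic mouse skin should be strong, native human skin blank, vehicle explants weak, and explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours clearly brighter than vehicle. If that holds, I'll tell the modellers that native DKK4 is below detection and has no measurable width, leaving its function open.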